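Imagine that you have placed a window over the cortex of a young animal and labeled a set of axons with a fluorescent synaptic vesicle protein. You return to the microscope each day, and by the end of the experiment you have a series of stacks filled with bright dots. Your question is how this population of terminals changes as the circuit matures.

Use those daily stacks to measure net density, and follow individual dots only in fast movies. Find the same volume, count with the same settings, and divide count by volume. Subtract the earlier density from the later one, divide by the earlier one, and multiply by a hundred. Remember that zero can mean balanced gains and losses.

Then, at each age, collect a stack every thirty seconds for up to thirty minutes. That is where you measure movement, splitting and merging.

Why not identify each dot again tomorrow, as we do with spines? Because these dots rearrange within minutes. When one slides down its axon, you record a death and a birth, although the number in your volume never changed. You might try keeping just the big ones, but they slide too. And younger puncta travel farther, so you could mistake settling down for falling turnover.

The evidence is slim, and we don't know the size of that error. Before trusting any overnight match, confirm with movies that puncta hardly ever leave your matching radius.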